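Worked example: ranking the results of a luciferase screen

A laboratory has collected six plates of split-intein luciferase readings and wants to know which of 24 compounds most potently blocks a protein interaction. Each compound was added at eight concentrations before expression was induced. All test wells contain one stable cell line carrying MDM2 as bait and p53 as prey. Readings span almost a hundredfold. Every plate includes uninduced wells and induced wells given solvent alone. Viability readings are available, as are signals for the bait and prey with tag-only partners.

Begin by asking what differs between wells. When a screen compares many protein pairs at different expression levels, each has its own background. That background can rise less than proportionally with the product of the tag-only signals, so dividing by the product overcorrects. Such screens need a log-log background line fitted to dozens of non-interacting pairs.

Here, every well contains the same pair in the same cell line. There are no differences between pairs to correct, and the ordinary plate controls set the scale.

For each plate, average the uninduced wells to obtain U and the induced, solvent-only wells to obtain V. Convert each reading S as follows:

Percent signal remaining = 100 × (S − U)/(V − U).

Plot this against log concentration, fit a four-parameter logistic curve, and rank the compounds by IC50. Report an IC50 only where the tested doses define the transition. As usual, inspect viability and check that promising compounds do not simply lower expression or inhibit the reporter, since these effects also reduce light output.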